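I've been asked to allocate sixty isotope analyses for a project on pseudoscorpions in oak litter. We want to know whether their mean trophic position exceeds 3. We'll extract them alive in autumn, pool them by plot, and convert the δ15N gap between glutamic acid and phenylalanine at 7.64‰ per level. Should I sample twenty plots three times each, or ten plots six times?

Both designs rest on a conversion factor taken from other animals. When such a factor doesn't fit, every replicate errs the same way, and averaging only tightens the wrong answer. I'm reminded of clumping coated beads with short polymers at doses scaled from long ones. A whole series of tubes can stay dispersed, possibly because short chains enter the coating, and repeating the series wouldn't help.

My reason for doubt is that spiders appear to add just 1.9‰ to the gap. Unless that step is entered separately, they land about 0.75 too low. Pseudoscorpions also digest prey externally, which is one possible explanation. If they behave similarly, a true 3.5 would read 2.75, reversing our conclusion.

That's only a suspicion, and it doesn't entitle me to use the spider value. I'll reserve twenty analyses for captive animals on a constant diet and for their food, sampled over time to see that the values level off. Subtracting the food's gap from theirs will give their enrichment, E. The other forty can cover twenty plots twice, and I'll hold the test against 3 until I can calculate TP = 2 + (gap + 8.4 − E)/7.64.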